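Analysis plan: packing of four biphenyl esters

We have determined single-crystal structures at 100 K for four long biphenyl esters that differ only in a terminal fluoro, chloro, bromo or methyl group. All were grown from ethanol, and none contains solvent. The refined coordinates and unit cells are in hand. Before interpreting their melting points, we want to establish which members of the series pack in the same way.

Each pair will be called isostructural only if it passes two tests, because either alone can overstate similarity.

1. We will run XPac on corresponding core atoms at default tolerances and inspect any 3-D construct to confirm that it includes every molecule. Alternate molecules alone can form such a construct, even in solvent-free crystals, and the dissimilarity index ignores those left out.
2. We will require a complete overlay of 30 molecules in Mercury's Crystal Packing Similarity tool, allowing molecular differences and starting at tolerances of 20% and 20°. For rods like ours, the default 15 can fit inside one double layer and miss different stacking. We will view each cluster, enlarge it if it stays within that layer, and examine borderline mismatches.

We will also compare cells in a common setting and investigate any doubled axis. The report will give the atoms, tolerances, dissimilarity index, number matched and root-mean-square deviation. Where the tests disagree, it will describe the shared subset or layer and how the remainder differs.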